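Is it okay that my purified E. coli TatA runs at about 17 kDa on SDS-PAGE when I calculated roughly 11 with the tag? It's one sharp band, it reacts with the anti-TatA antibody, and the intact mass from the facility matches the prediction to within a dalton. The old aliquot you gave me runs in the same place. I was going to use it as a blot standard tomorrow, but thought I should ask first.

Yes, that's fine, so go ahead and use it tomorrow. E. coli TatA is well known to run above its calculated mass, and about 17 kDa is normal for the tagged protein. Its acidic, largely unstructured tail is the likely reason, as such regions bind SDS poorly. The intact mass settles its identity, and the antibody and old aliquot agree.

For a quantitative blot, run a twofold dilution series on the same gel as your samples, starting with roughly 1 to 50 ng, and use the linear part. A 0.2 µm membrane helps retain such a small protein. Expect untagged TatA in your samples to run slightly below the standard.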